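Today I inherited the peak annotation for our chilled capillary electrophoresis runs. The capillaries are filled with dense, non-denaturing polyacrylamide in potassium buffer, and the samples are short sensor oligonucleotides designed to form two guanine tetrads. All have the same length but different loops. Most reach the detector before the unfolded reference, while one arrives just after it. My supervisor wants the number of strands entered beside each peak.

I cannot simply enter two for the late peak. This capillary sieves by shape as a slab gel does, and loop arrangement can make a monomer slower than unfolded DNA. I need imino NMR, where several peaks above 12.0 ppm and complete, immediate exchange in D2O would indicate a two-tetrad monomer. Signals mostly below 11.7 ppm, overnight protection and melting hysteresis would indicate multimers. I should melt at the injected concentration, since concentrated NMR samples favour association. Separate tenfold dilutions of DNA and potassium will reveal monomer resonances by their growing share.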